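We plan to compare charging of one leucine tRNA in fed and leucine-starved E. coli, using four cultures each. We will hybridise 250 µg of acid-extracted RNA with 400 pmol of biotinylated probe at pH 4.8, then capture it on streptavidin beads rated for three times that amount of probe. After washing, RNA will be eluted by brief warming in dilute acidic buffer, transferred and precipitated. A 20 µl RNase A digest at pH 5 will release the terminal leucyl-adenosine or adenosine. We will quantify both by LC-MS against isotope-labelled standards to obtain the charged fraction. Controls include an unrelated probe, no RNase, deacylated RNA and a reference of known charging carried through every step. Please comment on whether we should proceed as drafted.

The measurement requires the ratio of leucyl-adenosine to adenosine in the digest to represent the ratio on the target tRNA. The most direct threat is hydrolysis of the ester during hybridisation, warm elution or digestion, which would make charged molecules appear uncharged. Acidic conditions suppress that reaction, and the reference of known charging passes through every step, so appreciable loss or preferential recovery would be seen.

Capture could fail if free probe crowded hybrids off the beads, but threefold capacity makes that unlikely. At typical cellular abundances, 250 µg of total RNA should contain tens to perhaps a hundred picomoles of one leucine tRNA. The probe is therefore in excess, and the yield should be ample for LC-MS.

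A less visible possibility is adenosine from another source. RNase A cuts after pyrimidines and leaves phosphate on the upstream fragment, so free adenosine comes essentially from suitable 3′ ends, including those of other uncharged tRNAs. The unrelated probe measures nonspecific carryover, while omitting RNase reveals pre-existing nucleoside. Capture of a related isoacceptor depends on ordinary probe design, and nothing stated suggests a problem there.

Residual probe or beads might shield the terminus or interfere with the small digest. However, the RNA is eluted, transferred and precipitated first, and the reference and deacylated samples would expose poor release of either product. Labelled standards account for differences in ionisation.

Starvation could also put another amino acid on the tRNA, leaving some molecules outside the two measured species. From general knowledge, E. coli leucyl-tRNA synthetase edits such errors efficiently, and no editing defect is described. A large hidden pool is much less plausible than simple accumulation of uncharged tRNA. Four cultures per condition should resolve the substantial fall expected, although its size depends on the isoacceptor.

Each credible failure is thus either chemically unlikely or already covered by a control. Confidence in the design is high, and the experiment should proceed as drafted.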